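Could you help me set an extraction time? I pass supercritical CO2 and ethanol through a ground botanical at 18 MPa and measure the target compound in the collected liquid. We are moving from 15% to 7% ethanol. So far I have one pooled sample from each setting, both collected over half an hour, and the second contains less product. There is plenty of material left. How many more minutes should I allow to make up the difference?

Each pooled sample is one point on a curve shaped by both extraction speed and final plateau. Your shortfall could reflect either. A weaker fluid may nearly catch up, or flatten so low that waiting recovers little. Laboratories report both, so check your material. Collect fractions at both settings for at least an hour. Fit cumulative yield to Y = A × (1 − exp(−kF)), where F is solvent per gram, with separate A and k values. Read the time from the 7% curve. If its plateau misses your target, strengthen the conditions.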